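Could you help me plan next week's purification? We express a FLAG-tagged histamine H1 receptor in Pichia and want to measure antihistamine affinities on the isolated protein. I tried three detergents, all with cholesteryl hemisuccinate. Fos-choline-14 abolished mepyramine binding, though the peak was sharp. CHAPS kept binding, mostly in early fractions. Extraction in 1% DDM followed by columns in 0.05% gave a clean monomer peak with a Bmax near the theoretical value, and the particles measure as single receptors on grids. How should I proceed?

Proceed with a standard DDM purification. Your CHAPS and Fos-choline-14 observations resemble those that call for blending the two, with CHAPS held at a low 0.1% and at least as much Fos-choline-14 present. However, that remedy is for receptors that no single detergent keeps both monomeric and active. Your DDM monomers bind at nearly full capacity, so you can skip it.

1. Thaw the membranes on ice and resuspend them at the protein concentration you used in the pilot. Keep the same buffer, salt, protease inhibitors and any stabilizing ligand.
2. Add DDM to 1% with your usual proportion of cholesteryl hemisuccinate. Match the pilot's extraction time and temperature so that only the volume changes.
3. Remove insoluble material at 100,000 × g for 45 minutes, and save a little supernatant for tracking recovery.
4. Bind the extract to anti-FLAG resin in the cold. Wash in 0.05% DDM with sterol, then elute with FLAG peptide in that buffer.
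5. Concentrate gently and run size exclusion in the same detergent. Pool the monomer fractions and check them on a gel.
6. Examine a negative-stain grid from this batch. Measure the particles, because a uniform appearance alone does not exclude oligomers.
7. Remove any stabilizing ligand, then measure mepyramine saturation binding, subtracting the signal obtained with excess unlabelled competitor. The apparent active fraction equals Bmax in pmol/mg times mass in kDa, divided by 1,000,000. It should be close to your pilot value.
8. Run competition curves for the antihistamines at equilibrium, with little radioligand depletion. Convert each midpoint using Ki = IC50 / (1 + [L]/Kd), where [L] and Kd refer to the radioligand.
9. Compare the affinities with values from mammalian membranes. Yeast membranes can give much weaker affinities, which makes them a poor benchmark for the purified protein.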